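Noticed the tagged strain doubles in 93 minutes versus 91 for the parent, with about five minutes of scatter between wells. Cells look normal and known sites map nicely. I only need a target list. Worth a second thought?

No, go ahead with the strain. A two-minute difference is well inside your five-minute scatter, and even if it were real, a 2% slowdown wouldn't matter for a target list. Normal morphology and recovery of the known sites are good evidence that the tagged protein is working.

Call targets against your negative control, keep those that reproduce between biological replicates, and put both doubling times in the methods.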